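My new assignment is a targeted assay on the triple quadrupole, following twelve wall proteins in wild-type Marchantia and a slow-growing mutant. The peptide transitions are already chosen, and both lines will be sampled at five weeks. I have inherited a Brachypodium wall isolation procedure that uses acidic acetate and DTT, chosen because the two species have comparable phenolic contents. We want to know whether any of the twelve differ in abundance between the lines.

My transitions only see unmodified peptides from protein that I actually recover. If oxidized phenolics stick to a target, I could mistake that damage for lower abundance. Mature Marchantia can turn very dark with DTT as the sole reductant, despite matching Brachypodium in total phenolics. The likely reasons are phenolics held in the wall, abundant oxidizing enzymes and DTT's weakness in acid. A gel filtration cleanup would leave the color in place, so the decisive change is to have acid-tolerant tris(2-carboxyethyl)phosphine (TCEP) there when the blades start.

Old thalli give only around 20 µg of protein per gram, so I'll grow 35–40 g per replicate. My base solution will be 5 mM sodium acetate, 0.4 M sucrose and, as a first choice, 1% polyvinylpolypyrrolidone. At the last moment it gets protease inhibitors, 20 mM DTT and 10 mM TCEP. The hydrochloride will drag the pH down, so I must bring it back to 4.6.

Rinsed tips then get 30 seconds in the blender at 4°C with plenty of buffer, followed by 15 minutes at 30,000 g. I'll repeat that in acetate with 0.6 M sucrose and again with 1 M. After thorough acetate rinses over 25 µm mesh, I'll powder the walls under liquid nitrogen and freeze-dry them. Two extractions in 0.2 M calcium chloride and two in 2 M lithium chloride, all in acetate, give the fractions to combine and desalt for digestion. Any covalently anchored target will stay behind.

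Before committing the replicates, I'll rehearse with the oldest spare plants of each line. A tan extract is acceptable, since TCEP doesn't remove phenolics, but gel bands must be crisp and repeatable. In a survey run, roughly a third or somewhat more of the proteins should be predicted wall residents. Improved recovery with TCEP hasn't been measured, so I'll also check that my peptide signals agree between preparations.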